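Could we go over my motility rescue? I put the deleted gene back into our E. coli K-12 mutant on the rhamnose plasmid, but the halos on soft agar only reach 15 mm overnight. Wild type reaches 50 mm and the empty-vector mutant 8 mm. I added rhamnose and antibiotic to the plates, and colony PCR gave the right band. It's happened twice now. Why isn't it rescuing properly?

Most likely the expression level is wrong. Going from 8 to 15 mm suggests the gene works, but motility often needs the right dose, and either too little or too much gives a partial rescue. I'd consider these causes in order.

1. Expression may be too low or too high. Glucose represses the rhamnose promoter, and many K-12 strains consume rhamnose, so induction can fade overnight. Conversely, an excess of a flagellar or chemotaxis protein can disrupt swimming. Leave out glucose and try 0, 0.002, 0.02 and 0.2% L-rhamnose. A peak at a low dose means you were overexpressing, while a steady rise suggests you need more, perhaps through a better ribosome binding site.

2. The deletion may be polar. Most motility genes sit in operons, so restoring one won't repair reduced expression downstream. Remove any remaining resistance cassette to leave an in-frame scar, or complement with the downstream genes included.

3. The construct may be faulty. Colony PCR won't reveal a point mutation or a missing ribosome binding site, so sequence the whole plasmid. Remove any tag, since it could interfere with function.

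4. The backgrounds may differ. K-12 stocks vary greatly in motility, often through insertion elements upstream of flhDC. Make sure your wild type is the mutant's actual parent, and compare that region by PCR.

The quickest way to sort these out is to send the plasmid for sequencing and run the titration with both mutant and parent, each carrying either empty vector or your construct. If the construct shrinks the parent's halo, overexpression is the problem. The parent with empty vector is also your fair benchmark, since antibiotic and plasmid burden can reduce spreading. Use fresh tryptone plates with 0.3% agar at 30 °C, inoculated with 2 µL of OD-matched cultures pre-induced for two hours.

If nothing helps, remake the deletion in your motile parent and complement from the native promoter at low or single copy.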